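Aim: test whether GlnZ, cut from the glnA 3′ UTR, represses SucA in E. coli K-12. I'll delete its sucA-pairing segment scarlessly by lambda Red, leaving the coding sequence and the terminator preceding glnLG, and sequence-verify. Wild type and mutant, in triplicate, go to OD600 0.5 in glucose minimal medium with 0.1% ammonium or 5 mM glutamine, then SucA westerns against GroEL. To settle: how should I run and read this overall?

Run it as planned, and read higher SucA/GroEL in the mutant as evidence that GlnZ represses SucA. Expect the clearest difference on glutamine, with a smaller one or none on ammonium. Harvest at matched density, keep both bands in the linear range, and compare mutant with wild type within each medium across three independent cultures.

Glutamine as the sole nitrogen source activates NtrC-dependent glnA transcription, producing more GlnZ. Ample ammonium keeps that transcription low, so there is less repression to lose.

Could the deletion act through glnA or glnLG instead? It would have to disturb nitrogen regulation enough to shift SucA. The edit leaves no marker or scar and preserves the coding sequence, promoters and terminator, so the enzyme is unchanged and readthrough should be similar. A modest change in mRNA stability would be buffered by feedback on glnA transcription and synthetase adenylylation. Lost pairing is therefore much the likelier explanation for increased SucA, especially if the gap widens on glutamine, where GlnZ is most abundant.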